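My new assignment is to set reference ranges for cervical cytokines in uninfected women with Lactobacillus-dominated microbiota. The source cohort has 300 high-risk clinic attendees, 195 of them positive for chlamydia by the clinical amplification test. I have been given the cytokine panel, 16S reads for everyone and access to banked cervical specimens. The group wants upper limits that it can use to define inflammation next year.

Most people would filter on the negative test, discard stray chlamydial reads as cross-talk and calculate percentiles. But a few infected women could inflate my upper limits, and even an excellent assay misses organisms that its swab never collected.

How many might there be? I use p(1−Se)/[p(1−Se)+(1−p)Sp]. With prevalence p at 0.65, clinical sensitivity Se at 0.95 and specificity Sp near 1, about one negative in twelve is infected. That could be enough to shift a 95th percentile considerably.

My first job is therefore to find every negative with Chlamydia trachomatis reads, after making sure the classifier recognizes it. Their banked specimens get a fresh extraction and replicate species-specific qPCR. Unless the reads resemble those in blanks or track strongly positive neighbors, I expect most to confirm. That expectation rests on little evidence, so I will also test blanks and women negative by both methods to measure background.

Confirmed women get relabeled as infected and leave the reference set. No test-positive woman enters it for lacking reads. Then I will calculate the limits, repeating with the original labels to see how far they move.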